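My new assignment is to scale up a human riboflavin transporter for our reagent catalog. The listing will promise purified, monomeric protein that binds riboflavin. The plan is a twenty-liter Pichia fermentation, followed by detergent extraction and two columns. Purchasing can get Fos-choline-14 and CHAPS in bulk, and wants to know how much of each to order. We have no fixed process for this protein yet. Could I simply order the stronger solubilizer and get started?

Ordering now would commit me to a process before I know whether its product binds. I'm thinking of the melatonin receptor MT1 from Pichia, where straight Fos-choline-14 delivers monomers with no binding. A mere 0.1% CHAPS alongside it delivers active ones, yet loading up on CHAPS brings oligomers or aggregates. Either extreme would break our catalog promise.

A transporter is a different sort of protein, so that recipe is only my best opening bet. I'll test it on one small lot of membranes, split into three tubes at 2 mg/mL protein.

The first tube gets 0.25% Fos-choline-14 with 0.1% CHAPS, then goes through both columns in 0.1% of each. The other two get identical Fos-choline-14, one without CHAPS and one with 1% dropping to 0.5% on the columns. All need cholesteryl hemisuccinate from start to finish, one part to ten parts detergent by weight.

Then I'll compare sizing traces and riboflavin binding in the monomer cuts. Three blanks would send me to other detergents. Purchasing can wait for this pilot, and I'll order for whichever tube gives the most binding-competent monomer.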